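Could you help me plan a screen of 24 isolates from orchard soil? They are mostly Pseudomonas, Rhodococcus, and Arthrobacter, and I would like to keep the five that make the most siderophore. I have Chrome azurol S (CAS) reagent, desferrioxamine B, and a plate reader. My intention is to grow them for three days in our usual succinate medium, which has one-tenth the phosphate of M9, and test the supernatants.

The most valuable change is to use more than one carbon source. Succinate suits many pseudomonads, but it can leave a strong producer looking empty. Glucose can do the same to other strains, and genus is not a dependable guide.

1. Raise precultures in rich medium, wash them three times in saline, and transfer them to M9-type medium with no added iron.

2. Give every isolate one set of cultures on 20 mM glucose and another on succinate. Using 30 mM succinate matches the carbon supplied. Add a set on 5 mM benzoate if you can.

3. Try several isolates at both 70 mM and 7 mM phosphate, recording biomass and final pH. The lower level can cut titers to nearly a third, possibly in part through weaker buffering. Use full strength if it produces more.

4. Collect supernatants on days 3, 5, and 9, since production may begin late or fall after a peak.

5. Dilute full-phosphate samples and the medium blank fivefold in water, or further to reach the linear range. Make desferrioxamine standards in equally diluted medium, and confirm that this medium reads like water with CAS. Fall back on low phosphate if dilution hides weak producers.

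6. Add reagent and read at 630 nm when the color is stable. Calculate (blank − sample)/blank, convert it using the standard curve, and multiply by the dilution factor.

7. Spot the isolates on CAS agar too. Try another medium before dropping any that grow poorly in liquid or give a halo without a liquid signal.

8. Choose your five by their highest titer in any condition. The values are semiquantitative, so keep an extra strain if fifth place is close.

Evidence for near-total failure on succinate is limited, and no recipe is best for everything. Your parallel cultures will show how much it matters in this collection.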